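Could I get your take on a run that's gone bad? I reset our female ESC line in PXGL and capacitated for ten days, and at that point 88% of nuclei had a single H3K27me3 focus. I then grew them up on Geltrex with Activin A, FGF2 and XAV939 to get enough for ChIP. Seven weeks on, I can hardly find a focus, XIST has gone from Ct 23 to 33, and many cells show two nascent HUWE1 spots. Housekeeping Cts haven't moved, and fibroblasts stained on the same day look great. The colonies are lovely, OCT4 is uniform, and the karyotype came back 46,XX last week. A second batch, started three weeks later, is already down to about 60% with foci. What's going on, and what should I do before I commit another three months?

This looks like erosion of X inactivation, probably hastened by your expansion medium. XIST has fallen about a thousandfold, taking the H3K27me3 foci with it, and two HUWE1 spots in 46,XX cells mean genes on the silent X are reactivating. It is common during extended feeder-free culture and leaves morphology and OCT4 untouched. Capacitated cells can lose XIST within weeks in Activin A, FGF2 and XAV939 (XAF) despite the continued Wnt inhibition, and tend to keep it longer in E8. Changing medium won't reverse erosion, so I'd keep batch one only as an eroded comparison.

1. Harvest and freeze batch two now. It is already mixed, so use it for pilots.

2. Confirm with XIST/HUWE1 RNA FISH and H3K27me3 staining, adding XACT if possible. Eroded cells lack both XIST and the focus. Two XACT signals alone aren't enough, as a newly inactivated X can retain XACT.

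3. Thaw an early post-capacitation vial into E8 or restart from naïve stocks. Build up naïve numbers in PXGL, rechecking the karyotype, then capacitate many plates together. Bank at day ten, move to E8 on Geltrex and harvest within a passage or two, once HUWE1 is monoallelic.

4. Reduce the cells you need. CUT&RUN or CUT&Tag works well for histone marks with 50,000 to 100,000 cells, and histone ChIP is feasible with about a million.

5. Score at least 100 nuclei for foci at every passage and on a sister well at harvest. Set a cutoff beforehand, such as 80%. Bulk qPCR misses early loss, since losing XIST in half the cells costs only one cycle.

6. If you must expand for longer, stay in E8. It only slows erosion and lines may differ, so run KSR/FGF2 on feeders alongside as a fallback, as XIST also tends to last there. Avoid GSK3 inhibitors and lithium-containing media such as mTeSR1, which have been linked to XIST loss.

If you have no early stocks, another reset can restore XIST, though I'd start from your earliest parental cells. If erosion still outruns the harvest, try another line. For allele-specific ChIP, also check which X is silenced using expressed SNPs, because a mixture will blur the signal.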